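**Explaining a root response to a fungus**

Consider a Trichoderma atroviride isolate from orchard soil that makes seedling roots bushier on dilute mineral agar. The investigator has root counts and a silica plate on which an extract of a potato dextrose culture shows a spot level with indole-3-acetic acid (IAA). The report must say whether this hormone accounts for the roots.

Such data arise from two different cultures: the fungus is fed richly for chemistry and sparsely for the plant test. On the sparse diet, even an established producer given tryptophan may make no detectable IAA, yet still promote branching.

Therefore, repeat the chemistry in liquid plant medium alongside the broth. After 48 hours of growth, transfer mycelium to fresh medium with or without 10 mM tryptophan for 48 hours more, keeping uninoculated controls. Extract the filtrates at pH 3 with ethyl acetate in darkness, concentrate, and chromatograph beside standards. Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C.

Other metabolites travel with IAA, so require the standard's colour and a stronger spot with tryptophan. Confirm activity by treating DR5::GUS seedlings with each extract for 24 hours, against solvent and IAA controls.

A positive confined to broth leaves the hormone explanation unsupported. It does not disprove it, since these qualitative tests can miss trace or root-induced production. Check negatives with spiked medium and mass spectrometry.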